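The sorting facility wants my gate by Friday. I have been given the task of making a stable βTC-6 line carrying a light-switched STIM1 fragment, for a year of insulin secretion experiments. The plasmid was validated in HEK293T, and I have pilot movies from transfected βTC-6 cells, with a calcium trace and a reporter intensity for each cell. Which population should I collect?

Ordinarily I would collect the brightest tenth, but that might bank my weakest responders. When this fragment relies on native Orai, responses can shrink as expression climbs, however uniform HEK293T looks. Only one β-cell line supports this, so I will check mine by plotting (F − F0)/F0 near 100 seconds against reporter intensity, with F0 taken before illumination and dim and silent cells included. If it slopes downward, I will gate lower or rebuild with species-matched Orai on the same transcript. That should largely uncouple response from expression, and I will confirm that bright cells recover before sorting.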